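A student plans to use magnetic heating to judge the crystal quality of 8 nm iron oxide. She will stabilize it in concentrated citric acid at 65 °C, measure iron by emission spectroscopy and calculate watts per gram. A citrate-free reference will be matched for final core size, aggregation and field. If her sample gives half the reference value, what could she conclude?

Size differences would normally be the first suspect, but the samples are matched.

Her calculation, though, equates an unselective measurement with one particular contributor, which is overestimated if there are others. Activity of the enzyme Sirt4 is overstated for this reason when all cofactor breakdown is counted as peptide conversion, although some yields no product.

The unproductive share here is iron that warm citric acid has etched into complexes and ultrasmall particles. Often about half the total, it appears in spectroscopy but supplies almost no heat. Sound crystals could therefore give her result, and she cannot infer defects.

She should normalize to magnetic oxide mass. For each final fluid, she should measure a frozen aliquot to 5 T, subtract the diamagnetic background and extrapolate the high-field line to zero field. Dividing this moment by the cores' specific magnetization, about 50 A·m²/kg, gives the mass. She should propagate that assumed value's uncertainty, and check that magnetic and total iron agree in the reference.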